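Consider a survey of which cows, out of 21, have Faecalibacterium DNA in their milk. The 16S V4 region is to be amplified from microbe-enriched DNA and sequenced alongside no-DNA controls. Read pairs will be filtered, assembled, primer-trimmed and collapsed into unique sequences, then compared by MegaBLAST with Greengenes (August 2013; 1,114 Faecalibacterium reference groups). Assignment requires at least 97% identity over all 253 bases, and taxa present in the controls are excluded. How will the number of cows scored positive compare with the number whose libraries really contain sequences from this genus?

The obvious expectation is that a cow will score positive whenever her library contains Faecalibacterium sequences, so the two numbers should agree.

The reference database could upset this in two ways. If bovine variants had no close representative, they would go unassigned and cows would be missed. If references from another genus were mislabelled as Faecalibacterium, cows could be scored falsely. However, 1,114 reference groups give dense coverage of the genus, and the 97% rule lets a read differ from any one of them by up to seven bases. To lose a cow, every Faecalibacterium sequence in her library would have to miss all those references. To gain one, a library with none of the genus would have to contain a sequence that specifically matches a mislabelled entry. Faecalibacterium is well characterised and distinct in V4, so occasional annotation errors are much more likely to shift a few reads than to change a cow's status.

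The straightforward expectation holds. The number scored positive should equal, or come very close to, the number whose libraries really contain the genus.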